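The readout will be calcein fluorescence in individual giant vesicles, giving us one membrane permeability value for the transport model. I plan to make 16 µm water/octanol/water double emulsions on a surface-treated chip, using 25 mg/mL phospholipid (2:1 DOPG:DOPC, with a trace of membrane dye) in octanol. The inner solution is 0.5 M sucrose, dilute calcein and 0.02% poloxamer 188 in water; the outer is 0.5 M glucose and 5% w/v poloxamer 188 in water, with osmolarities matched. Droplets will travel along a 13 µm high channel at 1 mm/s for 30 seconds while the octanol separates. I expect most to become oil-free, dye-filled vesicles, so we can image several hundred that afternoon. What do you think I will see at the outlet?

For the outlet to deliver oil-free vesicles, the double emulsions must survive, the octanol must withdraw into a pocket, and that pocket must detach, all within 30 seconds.

Survival has to include the moment when a liquid shell becomes a bilayer a few nanometres thick. Osmotic balance and a treated chip protect the starting droplet, but the issue is whether the outer solution is equally kind to that nascent membrane. It contains 50 mg/mL poloxamer, 250 times the inner concentration. Surfactant changes the tensions that drive oil withdrawal, and a bilayer tolerates only a few percent of stretch.

Those principles allow either clean separation or tearing, and only experiments, so far limited, have indicated what can happen. In glycerol-free solutions like these, 5% poloxamer sometimes destroys almost every vesicle as the octanol separates, while other laboratories use it successfully. Tension gradients are a proposed cause, but the disagreement remains unresolved.

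The outlet may therefore contain mainly membrane-dyed oil drops and released calcein, with too few intact vesicles for the permeability measurement. A brief trial run should come first, scored in fluorescence for the fraction of compartments that still hold dye after losing their oil. Good retention would justify continuing with the present recipe. Widespread loss would call for repeating the trial with 0.1% w/v poloxamer outside, keeping the lipid, confinement and flow as planned and the solutions osmotically balanced.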